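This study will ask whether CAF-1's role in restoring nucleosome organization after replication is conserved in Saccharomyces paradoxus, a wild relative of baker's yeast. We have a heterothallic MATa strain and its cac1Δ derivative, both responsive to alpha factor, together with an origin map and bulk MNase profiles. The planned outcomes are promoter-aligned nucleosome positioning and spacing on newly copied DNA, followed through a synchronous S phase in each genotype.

**Labelling.** Both genotypes will undergo a heavy-to-light isotope shift, which preserves DNA chemistry. A shared EdU treatment would not guarantee comparability. In S. cerevisiae, 50 μM suits wild type yet can activate the checkpoint and greatly impede S phase in cac1Δ, and delaying collection leaves that stress in place. This evidence is qualitative and may not extend to our species. Any supplementary EdU work will first require flow cytometry and checkpoint assays with and without label.

**Samples.** We will adjust the following timings in a pilot.

1. We will culture cells at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is uniformly heavy. The deuterium helps resolve short fragments.
2. Cells will receive alpha factor for 90 minutes, then be filtered, washed and held for 60 minutes in light rich medium with alpha factor.
3. After washing and release into light medium at 23°C, we will fix aliquots about every five minutes from 33 to 60 minutes, and at 80.
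4. Purified MNase fragments will enter CsCl solution (1.4 g per gram of Tris-EDTA) and spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
5. From about 20 fractions, we will dialyse and sequence each digest's replicated heavy-light and unreplicated heavy-heavy DNA.

**Analysis.** Early heavy-light reads must peak at origins and spread comparably in both genotypes. DNA age will equal the one-sided distance from isolated origins containing half the reads, divided by fork speed. We will provisionally borrow 1.6 kb/min from S. cerevisiae. We will compare promoter-aligned peaks between fractions and corroborate spacing shifts, which may be only a few base pairs, using dinucleosome lengths.

**Limits.** We expect roughly sixfold enrichment and no DNA younger than about five minutes. Wild-type maturation may be largely complete by then, so we will make no claims about the earliest kinetics.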